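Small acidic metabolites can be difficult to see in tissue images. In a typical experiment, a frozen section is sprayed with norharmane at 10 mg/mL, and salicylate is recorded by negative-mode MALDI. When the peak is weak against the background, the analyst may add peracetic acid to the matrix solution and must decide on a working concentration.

This additive has a narrow useful range. About 5 mM helps, 1 mM achieves little, and 10 mM is worse than none. Conventional fourfold dilutions can consequently bypass the improvement altogether.

Instead, compare plain matrix with 2, 3.5, 5 and 7 mM additive, using identical salicylate droplets dried on tissue. View each coating by polarized light, because sensitivity follows crystal fineness and uniformity, and excess additive produces large, irregular crystals. Select an even coating whose signal advantage exceeds replicate scatter, favoring less additive when results are similar. These values rest on one spray recipe and need local confirmation.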